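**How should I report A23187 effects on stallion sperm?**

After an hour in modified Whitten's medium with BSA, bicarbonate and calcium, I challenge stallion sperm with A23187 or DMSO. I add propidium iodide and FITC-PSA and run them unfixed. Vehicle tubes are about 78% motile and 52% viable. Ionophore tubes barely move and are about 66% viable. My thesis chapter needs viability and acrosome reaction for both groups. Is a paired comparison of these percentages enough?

**Best answer**

Hold off on statistics, because 78% of sperm cannot be swimming if only 52% have intact membranes. Your motile controls are almost certainly agglutinating and falling outside the gate, which enriches for dead cells and also inflates total acrosome reaction. Ionophore stops movement and frees live sperm from the clumps, creating the apparent survival benefit.

Repeat the experiment with viability locked in before the clumps are pulled apart. Work at room temperature, shielding incubations from light.

1. Take an aliquot for total motility.
2. Make an approximately twentyfold dilution into 1 mL of Dulbecco's PBS with calcium and magnesium (one million sperm/mL).
3. Replace propidium iodide with 1 µL of fixable red amine-reactive dye, and wait 30 minutes.
4. Bring to 2% paraformaldehyde using 145 µL of 16% stock. Refrigerate and continue within six hours, or exchange into wash buffer to store for up to 48 hours. A day in dye and fixative produces false acrosome reactions.
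5. Centrifuge, rinse in 1 mL of wash buffer (PBS without calcium or magnesium, plus 2 mg/mL BSA), and recentrifuge.
6. Disperse in 200 µL of 1% Triton X-100 for 10 minutes.
7. Follow with 800 µL of wash buffer, pellet, and resuspend in 133 µL of Accumax.
8. Allow 10 minutes with 10 µL of FITC-PSA (about 37.5 µg/mL final, but titrate).
9. Acquire after adding 200 µL more Accumax.

Your PSA reading now reverses, so dim cells are the reacted ones. Red-dim cells were viable. Give viable, total reacted and live reacted percentages with motility, since live reacted sperm may be immotile. The live reacted figure may change little.

Your 26-point control deficit should shrink to a few points or vanish. Otherwise, check microscopically for remaining clumps. Validation is still slim and stops at two hours, so repeat this check every run.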